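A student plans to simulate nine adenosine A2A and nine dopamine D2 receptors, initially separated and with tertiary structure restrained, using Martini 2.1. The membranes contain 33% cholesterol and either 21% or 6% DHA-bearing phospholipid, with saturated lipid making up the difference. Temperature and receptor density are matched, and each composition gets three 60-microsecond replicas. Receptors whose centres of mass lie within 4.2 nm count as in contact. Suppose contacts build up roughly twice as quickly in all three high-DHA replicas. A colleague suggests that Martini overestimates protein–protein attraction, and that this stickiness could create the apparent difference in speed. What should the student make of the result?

Let's put two clocks on the board, one for receptors finding each other and one for them coming apart. We aren't given the box size, but 18 receptors in a patch roughly 40 nm across would sit about 9 nm apart, leaving 5 nm to reach the cutoff. With a rough diffusion coefficient of 0.2–1 nm² per microsecond, first encounters take around 3–15 microseconds. Martini 2 does overbind membrane proteins, so well-formed contacts can outlast the whole 60-microsecond run. We are therefore mostly watching arrivals.

Could that stickiness produce a factor of two? The protein parameters are identical in both membranes, and the attraction acts only at short range. Once most encounters stick, extra attraction barely increases the rate, because receptors cannot bind before they meet. To create the difference, the error would have to make capture about twice as likely in one membrane. Lipids can alter the barrier to contact, but strong attraction should tend to flatten such differences. Meanwhile, replacing 15 percentage points of saturated lipid with DHA lipid at 33% cholesterol changes order, mobility and lateral segregation, which could readily alter encounter rates twofold.

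Next we ask what runs out. With only 18 receptors, free monomers dwindle and clusters move more slowly, so the curves may converge late. That would shrink the apparent difference, and it makes the early rise the most informative part.

The student should therefore accept the result as faster receptor association in the high-DHA membrane within this model. The colleague is right about overbinding, but it is an unlikely source of the speed difference. We would report the initial rates alongside monomer diffusion coefficients to see how much mobility explains. The stickiness does limit claims about equilibrium affinity, oligomer size and lifetime, and the absolute times are coarse-grained ones, but the comparison of speeds stands.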